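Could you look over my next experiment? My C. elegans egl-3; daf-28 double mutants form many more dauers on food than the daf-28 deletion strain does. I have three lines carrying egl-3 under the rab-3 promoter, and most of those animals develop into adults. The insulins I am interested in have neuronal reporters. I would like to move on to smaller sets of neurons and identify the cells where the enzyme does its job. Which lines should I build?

Widen the search before narrowing it. A convertase can sometimes rescue from cells with no detectable substrate, perhaps through secretion, so smaller neuronal promoters might only identify adequate suppliers. For dauer formation, intestine may do as well as neurons or better. The evidence is thin and labs differ for unknown reasons, with other phenotypes rescued only from certain neurons, so test your own strain.

1. Map the enzyme and insulins separately with reporters that preserve genomic context.
2. Add intestinal lines, since the gut normally makes EGL-3, and muscle lines to test action at a distance. Either could rescue, so use non-transgenic siblings as negative controls.
3. Compute (M − T)/(M − B) from dauer frequencies in double mutants (M), transgenics (T) and daf-28 alone (B). Compare expression before ranking tissues.
4. If distant rescue appears, delete the candidate insulins to see whether it requires them.
5. Most importantly, remove endogenous egl-3 separately from neurons and intestine in the daf-28 background, and repeat the rescue at single copy.

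Pursue neuronal subsets if neuronal removal increases dauer formation.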